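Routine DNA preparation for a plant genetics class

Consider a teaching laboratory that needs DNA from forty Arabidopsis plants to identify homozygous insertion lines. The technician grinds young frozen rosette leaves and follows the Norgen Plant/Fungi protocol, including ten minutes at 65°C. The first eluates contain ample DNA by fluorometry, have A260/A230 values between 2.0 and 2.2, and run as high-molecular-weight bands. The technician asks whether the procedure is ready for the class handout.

Readings like these come from DNA that has left the ground cells, bound to silica, and survived washing to be eluted. They therefore reflect binding as well as lysis. In young leaves of eudicot crops such as melon or squash, heating this kit's CTAB buffer can reduce recovery, and ten minutes at about 25°C is the better starting point. The suspected, unproven cause is that heat extracts substances that interfere with binding.

Here the plant is Arabidopsis. Although it is a eudicot, it can be expected to yield about the same amount at either temperature. That expectation rests on limited evidence, but the extracts are already plentiful, clean and intact, so there is nothing to correct.

The handout should retain the standard procedure. Students grind up to 100 mg of frozen leaf, add 500 µL Lysis Buffer L and 1 µL RNase A, vortex, and incubate for ten minutes at 65°C. They complete the remaining steps as the manufacturer describes, then quantify and dilute each eluate individually for PCR.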